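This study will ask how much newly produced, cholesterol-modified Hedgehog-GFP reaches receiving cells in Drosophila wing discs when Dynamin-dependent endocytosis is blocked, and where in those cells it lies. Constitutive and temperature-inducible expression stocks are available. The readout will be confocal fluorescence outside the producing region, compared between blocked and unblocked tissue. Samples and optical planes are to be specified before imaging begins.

The usual approach would locate the signal in blocked constitutive discs and measure that layer in every sample, which risks underestimating the arrival of new protein. Constitutive discs accumulate a variable amount on basal membranes, possibly preexisting or overexpressed material, in addition to more apical puncta. Protein induced with the block reaches receiving cells chiefly as puncta and gives no visible basal accumulation. Unblocked discs cannot validate the shortcut, as both schemes give puncta at broadly similar depths without the block.

1. Experimental larvae will carry shibire-ts1 and Gal80ts-controlled Hedgehog-GFP, with wild-type Dynamin and a fluorescent marker supplied in producing cells.

2. Larvae will be shifted from 18°C to 32°C for 8 or 24 hours, starting expression and the block simultaneously. This excludes an earlier tagged gradient, without necessarily bringing the reporter closer to native Hedgehog.

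3. Uninduced discs will define background. Induced, unblocked discs will provide the reference for delivery at each time.

4. Stacks will span the entire epithelium in steps of approximately 0.5 µm. Any stack missing the apical or basal surface will be reacquired or excluded.

5. Receiving tissue will be defined by the absence of the source marker. Background-corrected fluorescence will be summed over its depth, with puncta and basal membranes also scored separately.

6. The depth of each punctum will be recorded. Both apical and basolateral puncta are expected. The apparent apical preference rests on inspection by eye, so all levels will be sampled equally.

7. Several constitutive and several induced discs will be imaged with identical settings after an eight-hour block, and their basal membrane signal compared, with the disc as the unit of replication.

Display planes will be selected after quantification. The primary endpoint will be full-depth receiving-cell fluorescence in induced, blocked discs relative to induced, unblocked discs.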